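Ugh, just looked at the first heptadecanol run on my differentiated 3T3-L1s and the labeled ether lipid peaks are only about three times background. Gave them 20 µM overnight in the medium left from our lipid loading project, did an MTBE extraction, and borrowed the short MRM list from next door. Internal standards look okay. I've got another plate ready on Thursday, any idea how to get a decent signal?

My best bet is that much of your label is in lipids the borrowed list doesn't measure. Adipocytes can store fatty alcohol as alkyldiacylglycerols, especially if that leftover medium contains oleate, and short lists often cover only phospholipids. I'd work through it in this order.

1. Check the list before Thursday. It needs C17 ether transitions, such as 738.5 to 361.3 and 378.3 for PE P-17:0/20:4 and 762.5 to 385.3 and 378.3 for PE P-17:0/22:6 in positive mode. Reinject your extracts with these, plus alkyldiacylglycerol ammonium adducts with fatty acid neutral losses, using a gradient that elutes triglycerides. MTBE recovers both classes, so strong new peaks would mean the labeling worked.

2. Replace the medium. Extra BSA holds on to the tracer, and palmitate can lower ether PC labeling much more than ether PE, so a list of mostly PC could look especially weak. That may not hold in adipocytes, so compare the classes separately in both media. Wash the cells and use fresh medium with 1 to 2% serum and no added fatty acids. Dilute a fully dissolved ethanol stock into warm medium with about 0.1% fatty acid-free BSA, since heptadecanol precipitates easily.

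3. Find out what the background is. These cells make their own odd-chain lipids, and C17 ethers overlap with common diacyl species on a triple quad. PC O-35:1 and PC 34:1 both give 760.6 to 184.1, for example. A distinct peak in untreated cells calls for better separation or chain-specific transitions, because injecting more raises both signal and background.

On Thursday, compare fresh and leftover medium at 0, 20 and 40 µM for 24 hours, in duplicate, with ethanol matched at 0.2% or less. If you only have six wells, run fresh medium with and without 40 µM tracer, and leftover medium with it. Keep any floating fat at harvest, since it may hold your product. Higher phospholipid labeling and lower neutral labeling in fresh medium would point to diversion into storage.

If everything stays weak, the cells may be oxidizing the alcohol, which would show up as extra 17:0 in ordinary triglycerides. I'd then switch to chain-deuterated hexadecanol, which is also oxidized but has much less natural background.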